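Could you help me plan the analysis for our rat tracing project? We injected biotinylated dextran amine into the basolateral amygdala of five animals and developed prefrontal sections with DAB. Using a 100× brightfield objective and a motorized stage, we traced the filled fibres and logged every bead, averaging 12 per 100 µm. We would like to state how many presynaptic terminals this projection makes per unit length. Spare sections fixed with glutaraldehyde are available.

Calibrate your bead counts by electron microscopy (EM) on the spare sections before calling them terminals. Like a fluorescent fill, your tracer reveals the axon's shape. Mitochondria and hollow thickenings can make convincing beads, even large ones, while synapses on slender stretches escape notice.

A borrowed factor would be unsafe. Depending on the preparation, nearly all swellings or only about two thirds may be synaptic. Findings are mixed across labs for reasons still unresolved, so you need to see what holds in yours.

1. **Mark the beads first.** Use your existing criteria on fibres from several rats, and record nearby blood vessels.
2. **Image the same tissue by volume EM.** Cover at least 40–50 µm in every dimension, and align the datasets with an affine fit to vessel branch points.
3. **Identify each fibre.** The DAB deposit should help. If identity is unclear, follow all candidates through a 5 µm box at the predicted location, dropping those that depart more than 5 µm from the optical path. Expect to follow about 40 µm, probably more in bundles. Confirm with the bead positions, which also help locate neighbouring fibres.
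4. **Check the tracing.** Look especially for jumps between crossing fibres.
5. **Measure both errors.** The fraction of marked beads bearing synaptic specializations is p. Then search the intervening shafts. The fraction of all presynaptic sites that your marks captured is s.
6. **Convert the density.** Terminals per 100 µm equal 12 × p / s. Propagate the uncertainty in both fractions, and resample rats for your sampling error.

If EM proves impractical, publish 12 varicosities per 100 µm alongside an explicit sensitivity range. Illustrative assumptions of p from 0.6 to 0.95 and s from 0.7 to 1 give roughly 7–16 terminals per 100 µm. The true density could lie on either side of your count.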